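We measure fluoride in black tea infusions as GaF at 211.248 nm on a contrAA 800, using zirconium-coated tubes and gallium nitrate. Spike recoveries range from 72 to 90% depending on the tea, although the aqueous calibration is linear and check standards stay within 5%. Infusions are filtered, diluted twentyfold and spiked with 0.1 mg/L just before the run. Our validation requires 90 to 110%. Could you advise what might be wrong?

The likeliest cause is suppression of GaF formation by the tea matrix. Tea contains aluminium, along with calcium and magnesium, which compete with gallium for fluorine in amounts that vary between teas. Your good check standards argue against drift, and spiking just before the run excludes filtration and storage losses.

Take your worst tea and run it at 20-, 50- and 100-fold dilution, spiking each after dilution. If recovery and the dilution-corrected concentration both rise and level off, adopt the smallest dilution on that plateau. Black tea infusions usually contain about 1 to 6 mg/L, so you should have enough sensitivity, provided the blank is low. Also try doubling the gallium, which helps it compete. Your present results are probably low, so remeasure them once this is settled.

The second possibility is curvature. At twentyfold dilution, a strong tea plus spike could reach 0.4 mg/L, so check that every spiked reading lies within your demonstrated linear range. If the poorest recoveries belong to the highest signals, run an aqueous standard at that level. A low result points to curvature, which further dilution also cures.

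If dilution doesn't help enough, look at the furnace program, because fluoride in tea may behave differently from that in standards. Compare pyrolysis curves for a spiked tea and a standard from about 400 to 700 °C. If the tea signal falls off earlier, lower the temperature and make sure gallium is present during drying. If you vaporize well above 1300 °C, also check recovery near 1300 °C, since extra heat can help calcium compete, though diluted tea contains little. Use peak area, check that the integration window covers the whole peak, and renew the zirconium coating if it is ageing.

Should some teas still fall below 90%, use standard additions with three levels, all within the linear range. Validate that procedure with a separate spike added before filtration, roughly equal to the native fluoride. Finally, compare a few infusions by fluoride electrode, using a TISAB containing CDTA or citrate to release fluoride from aluminium.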